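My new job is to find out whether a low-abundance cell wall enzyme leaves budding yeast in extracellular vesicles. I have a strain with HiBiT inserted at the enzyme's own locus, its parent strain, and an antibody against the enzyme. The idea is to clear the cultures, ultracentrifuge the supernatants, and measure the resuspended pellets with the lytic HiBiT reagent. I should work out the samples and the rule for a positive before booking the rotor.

My first instinct is to compare the pellet with buffer, but that only tells me whether the pellet makes light. I need to know whether the tag does.

Concentrated MMLV particles bearing VSV-G give lytic HiBiT signal with no tag in them, while buffer and unconcentrated medium from untransfected cells show almost nothing. It is roughly 1% of the signal from tagged VSV-G, yet it could swamp something scarce. Its source is unknown. It might come from viral proteins, or from vesicles and other material concentrated with them. So I cannot assume that yeast vesicles have this background, or that they lack it. The parent strain lets me find out.

1. I will grow three independent cultures of each strain side by side. The parent makes the same enzyme without the tag, which is the match I want.
2. I will clear, spin and resuspend all six identically. This matters most, since unspun supernatant cannot stand in for a concentrated pellet.
3. I will read equal volumes beside buffer, undiluted and diluted 10-fold and 100-fold, including whichever dilution I will use afterward.
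4. If I suspect different vesicle yields, I will check with something independent of the tag, such as particle counting. I will still compare luminescence directly, because I have no grounds for assuming that background tracks particle number.
5. I will do all this in the lytic format. A clean control in a live-cell assay would not answer for it.

Then I decide from the parent pellets. If they sit near buffer, or are a negligible fraction of the tagged reading, I proceed. If they are a substantial fraction, they become my baseline. In that case I will claim the enzyme only if the tagged pellets clearly exceed their spread, and I will confirm it by immunoblot. If the two sets overlap, I will write "not detected above untagged background."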